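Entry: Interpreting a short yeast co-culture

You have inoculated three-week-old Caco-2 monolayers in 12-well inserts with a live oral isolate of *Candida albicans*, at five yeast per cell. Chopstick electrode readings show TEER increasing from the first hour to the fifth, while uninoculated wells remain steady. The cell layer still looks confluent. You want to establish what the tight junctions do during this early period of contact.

Switch to paracellular flux for as long as yeast are in the insert. Even harmless species drive TEER upward for approximately six hours, and with *C. albicans* this can hide junction breakdown. Resistance from accumulating yeast is a plausible but unproven explanation. Your curve establishes neither tighter nor undamaged junctions.

**Fix:** On fresh monolayers, deliver Lucifer Yellow (1 mg/mL) apically with the inoculum. Include yeast-free controls, a harmless yeast, and doses of 0.1 and 10 per cell. Measure basal fluorescence, F, at 425 nm excitation and 540 nm emission, from time zero and hourly through at least hour seven. Compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). A result consistently over 100 signals leakage. Dye crosses slowly, so an early lack of difference settles nothing.

**Confirm:** Rule out cell death, and blot membrane fractions for ZO-1 and occludin at two, four and six hours. If dye and blots agree, believe them over TEER.

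**If you cannot repeat:** Report the rise as typical of yeast exposure and leave the junctions' condition unresolved.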